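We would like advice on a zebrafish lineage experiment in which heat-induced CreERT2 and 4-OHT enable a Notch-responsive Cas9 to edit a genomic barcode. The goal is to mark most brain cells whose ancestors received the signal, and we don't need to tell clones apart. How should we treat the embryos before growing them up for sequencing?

Brain barcodes in this system mostly stay unedited after one shock, even in lineages you hope to mark. An early shock plus cycling edits most, at the price of larger deletions.

Apply 37°C for 35 minutes at 8 hours, then 10 µM 4-OHT overnight at 28.5°C. At 24 hours, tube barcode carriers singly in 100 µl of that solution. Thermocycle 16 times (25 minutes at 37°C, 45 at 28.5°C), changing the solution after cycle four. Add four hours in drug-containing dishes at 28.5°C, and grow up the embryos expressing the Cas9 marker.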